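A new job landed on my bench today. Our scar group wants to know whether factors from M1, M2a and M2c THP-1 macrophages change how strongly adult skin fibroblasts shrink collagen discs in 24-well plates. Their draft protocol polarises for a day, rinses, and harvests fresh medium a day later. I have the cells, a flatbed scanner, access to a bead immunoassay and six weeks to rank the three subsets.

The rinse worries me. It removes LPS and IFN-γ, which affect compaction themselves, but it also throws away the early M1 release of TNF-α, IL-1β and IL-18. I could get a three-way tie simply by discarding the difference.

So I will save both days' media from three independent batches, spin them and store them at −80°C. I will assay those three cytokines plus IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines. If the distinguishing factors persist, the draft may do. Otherwise, I will add recombinant factors to fresh medium at each subset's mean first-day concentrations, leaving out the polarising agents.

I need five arms: plain medium, first-day medium, agents preincubated without cells for 24 hours, cocktail, and cocktail plus those agents. Serum must match. I will try cocktails at 2.5% and 10%, favouring 2.5% because serum can mask effects, and scan daily to 72 hours.

Only if cocktail plus agents approximates first-day medium will I rank the cocktails alone. A mismatch suggests missing factors or wrong active doses. My ranking will cover only the factors I included.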